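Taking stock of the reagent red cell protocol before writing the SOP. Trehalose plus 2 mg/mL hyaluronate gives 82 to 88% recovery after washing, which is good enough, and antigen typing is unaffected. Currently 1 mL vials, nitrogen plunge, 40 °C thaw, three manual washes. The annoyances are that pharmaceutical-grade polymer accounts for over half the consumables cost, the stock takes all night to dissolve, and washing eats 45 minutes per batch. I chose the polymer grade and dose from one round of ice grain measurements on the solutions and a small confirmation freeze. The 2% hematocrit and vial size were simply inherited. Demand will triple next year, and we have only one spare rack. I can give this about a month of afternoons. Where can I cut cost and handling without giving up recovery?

Raise the hematocrit first. At 2% you are mostly buying, storing and washing medium. Going to 10% cuts polymer and vial count per cell fivefold, so triple the demand would fit in less space than you use now. I'd spend the month this way.

1. In week one, freeze at 2, 5, 10 and 20% with three donors, holding the final extracellular trehalose and hyaluronate concentrations constant. Take the highest that keeps recovery at 82% or better, and dilute to working strength after washing. Measure recovery by hemoglobin across the whole process so that wash losses count.

2. In week two, try 0, 0.5, 1 and 2 mg/mL at that hematocrit, plus a cosmetic or food grade of matched molecular weight with a certificate of analysis. Judge by recovery. Hyaluronate can look inactive in solution yet slow ice grain growth with red cells present, so your original screen may have passed over a cheaper grade or lower dose. If you measure grains again, compare cells plus polymer with cells alone in your trehalose medium at the new hematocrit. Lower molecular weight material dissolves and washes out faster, but may protect less and needs its own comparison.

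3. In week three, compare two washes with three, or try an automatic cell washer if you have one. Add the first wash slowly to limit osmotic lysis. Accept the change only if the supernatant is clear and negative typing reactions stay clean, since residual hyaluronate can aggregate red cells.

4. In week four, confirm the combined protocol against the current one with at least three donors and ideally two polymer lots. Include weak and heterozygous antigen expression, and check hemolysis through your intended post-thaw shelf life.

For the stock, sprinkle powder onto stirred buffer, dissolve one large batch overnight in the cold, and freeze single-use aliquots. Use those in the confirmation run.

Keep the 1 mL vials, plunge and 40 °C thaw, because larger volumes change both cooling and warming rates. If recovery falls at high hematocrit, even 6% absorbs next year's demand with today's vial count. For rarely used cells, choose a hematocrit low enough that you finish each vial.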